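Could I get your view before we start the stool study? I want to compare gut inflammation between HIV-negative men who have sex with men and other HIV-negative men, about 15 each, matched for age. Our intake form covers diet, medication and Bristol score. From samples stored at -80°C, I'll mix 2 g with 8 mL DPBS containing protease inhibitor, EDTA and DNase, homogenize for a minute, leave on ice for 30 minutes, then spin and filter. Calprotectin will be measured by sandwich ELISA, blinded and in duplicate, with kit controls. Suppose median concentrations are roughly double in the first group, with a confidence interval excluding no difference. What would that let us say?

Let's start with what the assay relies on. Faecal calprotectin testing was developed on human stool, where this fairly stable protein reflects neutrophils entering the bowel. We have the same material, stored cold, so we mainly need comparable dilution and recovery between groups.

We're using wet weight, so could water explain the difference? If one group's stool were 75% water, the other's would need to be about 87% to halve the concentration through dilution alone. That is roughly formed versus loose stool across a whole group, which our Bristol scores should reveal. Clinical testing uses wet weight too, so with similar scores we can set this aside.

Next, our buffer differs from the usual kit extractant. EDTA binds calcium, which affects calprotectin's assembly and potentially its recognition by antibodies, and kit controls won't test our extraction. That could shift absolute values, but creating a doubling would require substantially different recovery between identically processed groups. We have little reason to expect that, though we shouldn't apply clinical cutoffs without comparing against the kit's extraction.

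So we could say that faecal calprotectin is higher in these men who have sex with men, consistent with greater neutrophil-associated gut inflammation, provided Bristol scores and medications such as NSAIDs are comparable. With 15 per group, the twofold estimate will be imprecise, and both medians could still be clinically normal. We couldn't assign a cause or location, since rectal infection or local irritation could contribute to that inflammation. Recording rectal infections, recent receptive intercourse and douching would help us interpret it.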